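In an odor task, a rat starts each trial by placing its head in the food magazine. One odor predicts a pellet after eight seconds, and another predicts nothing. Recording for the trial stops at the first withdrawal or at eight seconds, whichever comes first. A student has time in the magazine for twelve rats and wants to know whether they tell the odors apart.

A trial's magazine time is the sum of its visit lengths. With free coming and going, rats can also show learning in visit number or arrival speed, so time alone can miss it and a composite fitted to each rat helps.

Here, every trial contains one visit, already underway at onset. Entries and latency are therefore constants, leaving duration as the only one of the three that can carry discrimination. For each rat, calculate D = mean rewarded-odor time − mean unrewarded-odor time, and test the group's mean D against zero in the ordinary way.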